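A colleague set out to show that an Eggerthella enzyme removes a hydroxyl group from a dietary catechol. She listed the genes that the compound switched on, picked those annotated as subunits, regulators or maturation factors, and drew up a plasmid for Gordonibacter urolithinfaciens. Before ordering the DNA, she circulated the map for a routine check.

The selection step needs changing, because filtering by name can discard genes the enzyme cannot work without. Dopamine dehydroxylase, for instance, depends on five accessory proteins, among them a hypothetical protein and one with a helicase domain, yet tolerates losing its predicted anchor. She should restore every substrate-induced neighbor and use this cluster's own accessory set, since a borrowed set may fail. Individual requirements are known for only one locus in one host, so she should establish product formation with the full insert and then test deletions singly.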